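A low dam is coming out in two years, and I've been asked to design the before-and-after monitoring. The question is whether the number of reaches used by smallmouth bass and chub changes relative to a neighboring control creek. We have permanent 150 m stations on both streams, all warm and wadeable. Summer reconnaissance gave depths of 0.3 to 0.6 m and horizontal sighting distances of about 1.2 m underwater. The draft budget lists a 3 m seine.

Tracking fixed stations through time has the same weakness as drawing a single map. If I miss fish one year and find them the next, it looks like colonization. I therefore want high detection from the first baseline visit, which points to snorkeling.

At 1.2 m the net feels safer, but its detection also falls as water clouds. For these open-water fish, snorkeling can often double or triple detections. Our depths favor it as well, since snorkel detection improves up to roughly 0.4 m and seining gains nothing.

I'll schedule at least two daylight visits per station each summer, working upstream through all wadeable habitat at about 2 m per minute. Removal could change clarity, depth, velocity and temperature, so all four go into the detection part of an occupancy model.

The evidence comes from only a few species and regions. At some stations I'll follow the swim with seine hauls and estimate detection for each method. That also gives me a calibrated fallback if released sediment pushes visibility below 1 m.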